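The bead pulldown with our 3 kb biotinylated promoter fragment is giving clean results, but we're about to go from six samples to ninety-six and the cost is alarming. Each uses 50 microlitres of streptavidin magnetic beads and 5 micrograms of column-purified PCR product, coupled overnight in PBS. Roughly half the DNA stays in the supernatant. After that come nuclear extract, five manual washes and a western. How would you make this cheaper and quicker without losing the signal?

I'd couple one batch in high salt, then use much less per pulldown. Beads are probably your main cost, and 10 to 15 µl is often enough for a western.

Long DNA binds poorly in PBS because neighbouring molecules repel each other. Use 1 M NaCl, 5 mM Tris pH 7.5 and 0.5 mM EDTA, rotating for an hour or two at room temperature. You currently bind about 50 ng per microlitre of beads, so offer 50 to 75 and measure the supernatant. If capture stays poor, add that supernatant to fresh beads. If it binds, the first beads were full, possibly with leftover biotinylated primer, which a second cleanup will reduce. If it doesn't, some DNA lacks biotin, so order an HPLC-purified primer.

Before committing, compare 5, 10 and 25 µl of the new beads with your current preparation, keeping extract and competitor constant and including a beads-only control. Take the smallest amount that preserves your weakest real band. At 10 µl, the plate needs about 1 ml of beads instead of 4.8, and 50 to 75 µg of DNA instead of 480. Couple 10% extra and wash into your binding buffer before dispensing, since residual salt weakens protein binding.

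For speed, use a 96-well magnet and a multichannel pipette, and test three 150 µl washes against your five. A little detergent, around 0.05% NP-40, helps small pellets collect cleanly. Work cold, elute in 15 to 20 µl of sample buffer and load it all. The westerns will now be the bottleneck, so use 26-well gels with a common reference on each, or dot blots if your antibody gives a single clean band.

If the signal won't survive scaling down, streptavidin agarose in a filter plate is usually cheaper, though background needs rechecking. And if you know where your protein binds, a 300 bp fragment gives ten times as many copies per microgram, provided distant sites don't contribute.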